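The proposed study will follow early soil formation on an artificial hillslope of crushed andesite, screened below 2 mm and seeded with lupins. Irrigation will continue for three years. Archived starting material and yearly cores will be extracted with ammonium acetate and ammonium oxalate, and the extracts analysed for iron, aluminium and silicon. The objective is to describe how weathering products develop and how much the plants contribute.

Archive yields will not automatically be subtracted to quantify products. Rinsed silicate rock at 250–500 µm, particularly glass-rich basalt, yields less after about 20 months of oxic leaching than beforehand, turning such estimates negative. This andesite may behave similarly.

Before construction, a small pilot will be leached, with triplicates and reagent blanks extracted initially, after a few months and at its close. A decrease will be taken to show a moving baseline. Constant or increasing yields will not establish a stable one, because product formation can offset losses.

A decrease will trigger the addition of replicated unseeded plots with matching irrigation and sampling dates, which could provide a more suitable reference. The contrast will be seeded minus unseeded yield at each date, interpreted solely as a relative plant effect.

Since both reagents dissolve some parent material, claims of secondary phases will require independent examination of grain surfaces. We will tabulate initial and later extractable pools together, describe their differences as net changes in extractability, and fund extra plots only if the pilot yields fall.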